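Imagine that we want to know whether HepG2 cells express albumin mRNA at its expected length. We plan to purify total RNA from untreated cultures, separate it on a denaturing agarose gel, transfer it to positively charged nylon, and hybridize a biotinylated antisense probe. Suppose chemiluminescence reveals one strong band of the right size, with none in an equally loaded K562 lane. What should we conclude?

We should conclude that the transcript is there. Those of you who do eCLIP may hesitate at a biotin signal from cells that were never irradiated. In that technique, nitrocellulose is supposed to select RNA crosslinked to protein, yet some products show around a tenth as much signal from uncrosslinked human-cell immunoprecipitates. That is why eCLIP users run a no-UV lane on their own membrane, and generally tolerate a faint one when they normalize to input.

Now consider what we loaded and what we transferred it to. This is purified RNA on charged nylon, a material chosen precisely because it binds nucleic acid. We want it to retain RNA with no protein attached. Irradiating the cells plays no part in a northern blot, so there is no crosslinked sample for this lane to be the background of.

The ordinary criteria are enough. We have a discrete band, the correct length, and a negative cell line with comparable loading. Keep the nylon, and report that these HepG2 cells express albumin mRNA of the expected size.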